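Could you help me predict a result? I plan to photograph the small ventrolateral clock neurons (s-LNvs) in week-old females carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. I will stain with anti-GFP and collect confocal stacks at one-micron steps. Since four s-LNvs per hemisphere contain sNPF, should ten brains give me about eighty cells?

Most people would worry about a feeble reporter, but forty UAS copies plus antibody staining already give you sensitive detection. I am more concerned that your number comes from the native molecule while your pictures depend on an engineered substitute. Substitutes can miss much of a population, making present cells seem absent. In freshly injured mouse hearts, a reporter for the protein αSMA misses most fibroblasts containing it, probably through a delay. Here GAL4 is the substitute, and eighty will be a large overestimate.

Expect about zero. This line seldom labels sNPF-containing clock neurons, probably because it captures only some of the gene's regulation. Even males give under 0.5 s-LNvs per hemisphere, and the dorsolateral pair is similarly elusive, though the evidence is thin. Pilot a few brains, finding the s-LNvs by PDF staining and confirming the cross by mushroom body GFP. For your photographs, use PDF-GAL4.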